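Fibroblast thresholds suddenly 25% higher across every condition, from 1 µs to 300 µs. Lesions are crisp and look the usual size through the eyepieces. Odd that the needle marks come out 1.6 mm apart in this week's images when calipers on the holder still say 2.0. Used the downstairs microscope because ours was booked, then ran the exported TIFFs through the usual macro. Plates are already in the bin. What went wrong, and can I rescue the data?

Almost certainly the macro applied your usual microscope's pixel size to the downstairs images, and you can rescue the data from the TIFFs. A 2.0 mm spacing reading as 1.6 means every length is 80% of its true value. The lesions therefore measure too small, their edges appear to lie in a stronger field, and thresholds rise at every pulse width. A different camera, adapter, objective or export size would all do this.

1. Copy the originals, then measure the needle spacing in pixels, center to center, in several old and new images. If the new count is about 80% of the old and the macro uses the same µm per pixel for both, that fits.
2. Get the true scale by imaging a stage micrometer or hemocytometer downstairs with the same objective, binning and export settings. This also rules out needle tips bent inward below the holder. The native files may still be on that computer with the settings recorded.
3. Rerun the macro with that scale, which should be about 1.25 times your usual µm per pixel. Lengths should rise by 1.25 and areas by about 1.56. Check for a hard-coded or global calibration, adjust any size filters set in pixels, and inspect a few outlines.
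4. Recalculate thresholds from the corrected lesions, keeping 2.0 mm in the field model. Don't just divide the thresholds by 1.25, because field does not vary linearly with distance.

If you can't reconstruct the microscope settings, use the needle marks as your ruler. Check that the tips themselves are 2.0 mm apart, average the spacing over a dozen images, and record that you calibrated this way. Should the tips really measure 1.6 mm, keep the micrometer scale and rerun the field model at that spacing instead. Neither route needs the plates.

For future runs, have the macro report needle spacing and flag anything more than 5% off.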